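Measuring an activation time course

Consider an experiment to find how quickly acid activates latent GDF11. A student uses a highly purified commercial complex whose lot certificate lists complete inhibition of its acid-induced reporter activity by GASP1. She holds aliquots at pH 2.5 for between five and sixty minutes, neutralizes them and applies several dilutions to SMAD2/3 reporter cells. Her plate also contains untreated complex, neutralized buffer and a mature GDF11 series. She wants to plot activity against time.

Before using a standard curve, ask whether anything else in the sample could drive the reporter. The question matters for partly purified conditioned medium, where acid may activate host material that mimics the latent ligand, even down to its dose response. There, one counts only the activity blocked by a selective antagonist, and checks it with an acid-treated mock purification and activation by a tolloid protease.

The student's material already meets that concern. It is highly purified, and the selective antagonist GASP1 is known to block all of its activity. There is no resistant component to subtract, so the ordinary analysis is appropriate.

She should fit the mature GDF11 curve, choose sample dilutions below saturation, interpolate their concentrations and multiply by the dilution factors. She then plots these values against time in acid, using untreated complex as time zero. The neutralized buffer provides the routine check on pH handling. The vertical axis should read "mature GDF11 equivalents," because ligand can be active while still attached to its prodomain, and the assay does not measure how much has physically dissociated.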